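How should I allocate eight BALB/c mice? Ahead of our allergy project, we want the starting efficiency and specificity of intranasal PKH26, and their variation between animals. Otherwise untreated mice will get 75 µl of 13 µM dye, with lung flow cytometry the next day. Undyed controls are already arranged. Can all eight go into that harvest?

One sampling time can mislead when it stands in for a whole response, much as an overnight reading lets a weak T cell receptor catch up with a strong one. With PKH26, allergen challenge temporarily brings dye into dendritic cells, though not monocytes or granulocytes, so tracking residents through inflammation requires checks in exposed mice that week.

Your animals, however, receive no challenge, and the moment you sample is the very one you want to describe. An early harvest is the right way to get a baseline.

Use all eight together. Report labeled counts and fractions for each population, with the spread between mice. Keep alveolar and interstitial macrophages separate, and record labeling in both as a normal starting result.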